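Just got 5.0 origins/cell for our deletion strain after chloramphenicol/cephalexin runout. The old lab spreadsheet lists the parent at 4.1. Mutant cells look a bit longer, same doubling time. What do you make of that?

I wouldn't call it a phenotype yet. My first suspicion is that the two numbers come from different protocols, so check whether the spreadsheet value used rifampicin. Chloramphenicol can let initiation continue for longer than rifampicin does, probably because ongoing transcription near the origin helps it fire. The extra rounds finish and give clean peaks, and could account for your 22% increase on their own. This may not happen in every strain or condition, so treat 5.0 as an upper bound until you have compared the drugs as below. Differences in medium, temperature or sampling density could also contribute.

The longer cells do make a real effect plausible. At the same doubling time, a rise from 4.1 to 5.0 means that the interval from initiation to division is about 0.3 generations longer. A modest division delay would give you both longer cells and more origins without any change in initiation control, and slower replication could do likewise. Initiation at a smaller cell mass is also possible, but explains the length less well.

I'd grow three independent cultures each of parent and mutant side by side, keeping them exponential for about ten generations. At an OD600 near 0.15, split each between your chloramphenicol treatment and 300 µg/ml rifampicin, with 36 µg/ml cephalexin in both, and run out for four hours. Calculate origins from the fraction of cells in each peak, and report the rifampicin values. Just before adding the drugs, fix some cells and measure length and width for about 200 per culture, since a small size difference is hard to judge by eye.

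If the strains match under each treatment, the old comparison misled you. If they differ only in chloramphenicol, suspect different escape from the drug. If the mutant stays higher in rifampicin, divide origins per cell by mean untreated cell volume. An unchanged value points to delayed division or slower replication, while a higher one suggests earlier initiation. An oriC/ter qPCR on untreated cultures then helps, because slower replication raises that ratio and a pure division delay doesn't.

Should the difference hold, complement the deletion or move it into a fresh parent before attributing the effect to the gene.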